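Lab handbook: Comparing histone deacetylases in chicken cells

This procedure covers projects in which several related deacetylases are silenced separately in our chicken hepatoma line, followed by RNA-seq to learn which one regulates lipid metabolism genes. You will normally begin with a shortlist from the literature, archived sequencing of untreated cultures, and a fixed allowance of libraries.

A rushed experiment can credit lipid genes to an enzyme the cells never made, because siRNAs alter unintended transcripts even when their target is absent.

1. Verify every shortlisted enzyme, however well published. Even the widely expressed NSD1 is nearly silent in human HepG2, at around one hundredth of TBP mRNA or less.

2. In two untreated datasets, compute (gene value / protein-coding total) × 1,000,000 and compare with TBP. Flag results under roughly 1. Ranks flatter barely expressed genes.

3. Assay our current stock by RT-qPCR and immunoblot before allocating libraries. This is the deciding step, because stocks differ. Expressing chicken cells show that the assays work, and raw Ct values without reverse transcriptase reveal background.

4. Remove undetectable targets, but keep any whose correctly sized band vanishes on knockdown, since low RNA can still yield protein.

5. Spend freed libraries on independent siRNAs or a double knockdown at constant total dose. These test specificity and overlap, respectively.

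6. Confirm depletion and blot the relevant acetyl mark against total histone before submission, so that failed knockdowns consume no sequencing.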